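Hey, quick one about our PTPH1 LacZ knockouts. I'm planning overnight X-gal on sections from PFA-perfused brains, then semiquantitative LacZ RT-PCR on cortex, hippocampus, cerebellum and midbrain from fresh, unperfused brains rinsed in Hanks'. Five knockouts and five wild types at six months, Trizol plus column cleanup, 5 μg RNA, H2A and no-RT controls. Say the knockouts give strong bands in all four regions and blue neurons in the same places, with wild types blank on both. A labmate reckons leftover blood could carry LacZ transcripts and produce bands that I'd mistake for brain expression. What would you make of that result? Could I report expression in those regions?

Your labmate is right that a Hanks' rinse leaves blood inside the vessels, and any knockout blood cells with an active PTPH1 promoter could carry LacZ RNA. Blank wild types wouldn't exclude that, because they have no LacZ in any tissue.

How much could it contribute, though? Blood makes up roughly a few percent of brain volume at most, and nearly all its cells are red cells with very little RNA. Leukocytes and reticulocytes would supply a tiny fraction of your 5 μg. With enough cycles that might give a faint band, but it's a poor explanation for strong ones in a semiquantitative assay.

More decisively, blood would have to explain the staining too, and it can't. Those sections come from perfused brains, and the blue cells are neurons in the same regions that give the bands. The blank wild-type sections argue against endogenous galactosidase activity from the overnight incubation, while clean no-RT lanes would exclude genomic DNA and H2A would confirm usable cDNA in the negative samples. You'd have two independent methods agreeing, one of which shows you the expressing cells directly, so there's no need to repeat the RNA work on perfused animals.

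Yes, you could report expression in cortex, hippocampus, cerebellum and midbrain. Describe it as LacZ reporter expression from the PTPH1 locus, detected by RT-PCR and localised to neurons by X-gal.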